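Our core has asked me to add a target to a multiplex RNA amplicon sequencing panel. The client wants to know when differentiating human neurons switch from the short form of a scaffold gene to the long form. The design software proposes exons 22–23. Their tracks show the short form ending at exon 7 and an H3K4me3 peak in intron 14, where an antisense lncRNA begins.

The peak in intron 14 catches my eye, because it suggests an active promoter ahead of the proposed amplicon. In mouse heart, such a promoter inside Trdn also yields a sense RNA with an unannotated first exon spliced to the host's later exons. If that happens here, reads across 22–23 would be identical for both RNAs, however deeply I sequenced.

I will override the software, placing the forward primer in exon 14, upstream of the promoter, and the reverse in exon 15. This locus is untested, so I will also search stranded RNA-seq for the extra exon.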